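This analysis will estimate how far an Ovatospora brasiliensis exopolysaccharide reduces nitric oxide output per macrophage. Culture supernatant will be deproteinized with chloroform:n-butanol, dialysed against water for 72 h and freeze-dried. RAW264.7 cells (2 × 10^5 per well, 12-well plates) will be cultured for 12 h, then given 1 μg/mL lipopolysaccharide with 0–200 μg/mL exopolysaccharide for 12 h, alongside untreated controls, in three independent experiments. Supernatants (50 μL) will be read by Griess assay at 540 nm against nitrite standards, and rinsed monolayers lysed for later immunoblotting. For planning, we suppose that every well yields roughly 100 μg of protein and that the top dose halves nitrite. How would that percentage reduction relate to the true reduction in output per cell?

The Griess assay reports nitrite per well, so the first thing to check is whether treated wells contain fewer macrophages. Toxicity, slower growth or detachment could all lower nitrite without changing what each cell makes. To explain a halving, though, the top dose would need to leave about half as many productive cells, averaged over the incubation. You suppose that every rinsed monolayer yields roughly 100 μg of protein, and dead or detached cells largely lose their protein or wash away, so a loss of that size should show. Protein is an imperfect proxy for cell number because activation changes cell size, but a 10% shortfall in cells would only turn a 50% reduction into about 44%.

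The preparation could also interfere with colour development. However, 72 h of dialysis followed by freeze-drying should remove the solvents and small reducing compounds most likely to do that, and a polysaccharide at 200 μg/mL is unlikely to suppress half the signal. Spiking nitrite into medium containing the top dose would confirm this cheaply.

Background from the medium would push the other way, making the reduction look smaller. As a rough illustration, 1 μM of background in readings of 20 and 10 μM would make a true 53% reduction appear as 50%. Preparing your standards and blank in culture medium removes that small bias.

On your assumptions, the percentage fall in nitrite should closely match the true fall in nitric oxide output per cell, so the top dose gives about a 50% reduction, averaged over the 12 h. Normalising to lysate protein will leave that figure essentially unchanged, because you would be dividing every well by the same number.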